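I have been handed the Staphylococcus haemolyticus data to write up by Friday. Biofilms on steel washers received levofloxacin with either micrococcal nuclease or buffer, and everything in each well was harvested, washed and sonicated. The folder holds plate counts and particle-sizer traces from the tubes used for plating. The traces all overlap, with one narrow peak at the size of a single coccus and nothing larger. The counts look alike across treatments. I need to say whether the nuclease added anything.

Does a colony mean the same thing in both arms? It would not if the nuclease had broken up clusters that stayed whole with buffer, because survivors would then yield extra colonies and could hide a real kill. But these traces come from the very tubes that were plated, and both arms are down to single cells. I have nothing to correct.

I will compare mean log10 counts as usual and give the confidence interval. If it covers zero, I will write that the nuclease produced no detectable additional killing.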